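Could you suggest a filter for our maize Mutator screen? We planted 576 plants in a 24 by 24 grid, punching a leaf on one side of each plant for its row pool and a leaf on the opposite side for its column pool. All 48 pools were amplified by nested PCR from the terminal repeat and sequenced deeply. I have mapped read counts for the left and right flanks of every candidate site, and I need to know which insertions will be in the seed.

Sum the two flanks at each site, normalize for pool depth, and call insertions that exceed background in exactly one row and one column. Set that low floor from unrelated pools. Do not require both junctions or a heterozygote-like count. Junctions amplify so unequally that perhaps a quarter of real sites, depending on protocol, show just one end despite deep sequencing. Each insertion behaves similarly across pools, however, and a somatic event should reach only one of your opposite leaves. Confirm inheritance in progeny, including weak and one-ended calls.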